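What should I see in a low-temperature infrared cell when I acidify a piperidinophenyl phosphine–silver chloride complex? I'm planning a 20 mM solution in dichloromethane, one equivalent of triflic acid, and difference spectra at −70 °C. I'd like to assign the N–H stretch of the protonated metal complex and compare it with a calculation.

Best answer: You may see a different compound. Your method assumes that a weakly held metal stays in place without help from the added anion. When dissociation yields something insoluble, the solid's formation can pull the entire sample that way.

I suspect you'll get AgCl cloudiness and bands of protonated free ligand, which you might misassign. A bulky dimethylamino relative forms phosphonium salt this way even when cold, though a more basic amine might fare better.

That relative survives HCl, probably because the added chloride creates a soluble P–AgCl₂⁻ group. Compare both acids by NMR first, adding one equivalent over dry ice (0.25 µL per µmol for 4 M HCl in dioxane). An intact product should show N–H and, with protons decoupled, Ag–P splitting. The relative resolves this at −60 to −50 °C and decomposes above that, but find your own limit. If only HCl passes, use it in the cell and calculate the dichloride.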